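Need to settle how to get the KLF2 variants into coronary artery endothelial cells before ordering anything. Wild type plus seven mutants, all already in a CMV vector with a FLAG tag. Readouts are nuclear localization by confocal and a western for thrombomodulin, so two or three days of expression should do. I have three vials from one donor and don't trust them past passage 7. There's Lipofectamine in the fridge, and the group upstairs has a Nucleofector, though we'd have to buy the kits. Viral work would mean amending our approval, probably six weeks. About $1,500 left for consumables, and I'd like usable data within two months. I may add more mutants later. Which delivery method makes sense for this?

I'd use the Nucleofector. It takes your existing plasmids, accommodates new mutants easily, and fits your budget and deadline. The thrombomodulin western decides it, because Lipofectamine often reaches only 10 to 20% of these cells, so untransfected cells would mask differences between variants.

1. Check which instrument is upstairs before ordering the matching endothelial kit. Allow roughly $500 per 24 cuvettes, subject to a quote. Two kits should cover a pilot and three runs of ten conditions (eight constructs, empty vector and GFP), leaving some money for endotoxin-free preps and medium.
2. Expand one vial and freeze aliquots at the earliest passage possible, aiming to run experiments at passages 4 to 6. At about 500,000 cells per cuvette, each run needs 5 million cells.
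3. Pilot the recommended program with GFP and wild type at 1, 2 and 3 µg. Look for at least 40 to 50% FLAG-positive cells and clear thrombomodulin induction over empty vector before committing to the mutants.
4. Split each reaction between a coated coverslip and a 12-well or 6-well culture for lysate. Fix at 24 hours and lyse at about 48 hours.
5. Blot for FLAG too, and score the percentage of positive cells, so that poor expression isn't mistaken for lost function. Judge localization in moderately expressing cells.

Keep confluence and medium consistent, and avoid statins or prolonged rocking, which can induce endogenous KLF2. If upstairs has a 4D unit, its 20 µL strips need only about a fifth as many cells.

Your Lipofectamine is adequate for localization, so start imaging before ordering kits. Try the inexpensive TBK1/IKKε inhibitor MRT67307 with it, which can raise endothelial expression severalfold, probably by dampening innate DNA sensing. Use 100 ng of DNA per 40,000 cells and add 5 µM inhibitor just before the complexes. Rinse and replenish it at 4 hours, wash it out at 24, and assay at 48. If wild type clearly induces thrombomodulin, you may not need the kits, but the inhibitor may not give you enough positive cells. Thrombomodulin also responds to inflammatory signaling, so compare empty vector with and without inhibitor.

If nucleofection is too harsh, modified mRNA is another nonviral fallback, though making eight would strain the budget. Lentivirus is better for long-term expression, but six weeks of approval leaves too little time. I'd submit the amendment now as insurance if the project is likely to grow.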